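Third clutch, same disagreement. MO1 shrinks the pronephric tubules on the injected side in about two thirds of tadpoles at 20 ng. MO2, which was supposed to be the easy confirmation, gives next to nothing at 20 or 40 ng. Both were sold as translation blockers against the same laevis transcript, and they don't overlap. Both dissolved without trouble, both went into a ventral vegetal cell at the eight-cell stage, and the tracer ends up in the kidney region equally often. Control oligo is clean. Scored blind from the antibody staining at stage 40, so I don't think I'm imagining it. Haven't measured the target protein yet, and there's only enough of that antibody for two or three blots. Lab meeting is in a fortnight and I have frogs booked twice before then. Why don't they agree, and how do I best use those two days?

My best bet is that MO2 binds poorly or misses one homeologue, though MO1 could be off-target. I'll first align both against the L and S transcripts and genomic loci, and sequence the sites from our frogs. If MO1 spans an exon junction or sits in an internal exon, it might also block splicing, so I'd check day one's embryos by RT-PCR for intron retention or exon skipping.

On day one, I'll inject MO1, MO2 and control throughout two-cell embryos, scaling up the dose, since targeted injections would hide knockdown in whole lysates. One blot, including a half-loaded control, should separate the main possibilities. If only MO1 depletes the protein, MO2 is a dud. If both do equally, or neither does, MO1's phenotype is suspect. Spare embryos can go to titrating morpholino-resistant mRNA, which I need to make now.

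Day two is the rescue, comparing MO1, MO1 plus mRNA, and mRNA alone, scored blind. If that's ambiguous, I'll propose F0 CRISPR against both homeologues.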